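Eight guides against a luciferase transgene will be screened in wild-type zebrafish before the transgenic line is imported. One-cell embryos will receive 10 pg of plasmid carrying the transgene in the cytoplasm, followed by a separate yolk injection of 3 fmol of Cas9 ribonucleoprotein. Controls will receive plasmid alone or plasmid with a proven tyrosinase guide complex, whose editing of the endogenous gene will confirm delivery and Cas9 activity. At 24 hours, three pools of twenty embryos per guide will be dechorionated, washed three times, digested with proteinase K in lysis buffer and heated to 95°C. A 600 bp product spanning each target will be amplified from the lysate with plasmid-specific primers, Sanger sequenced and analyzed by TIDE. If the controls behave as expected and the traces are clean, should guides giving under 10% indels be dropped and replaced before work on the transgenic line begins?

Ten picograms of a plasmid of around 6 kb is about 1.5 million copies, compared with the two copies of a chromosomal target in a newly fertilized egg. Is there enough Cas9? Three femtomoles is nearly two billion complexes, roughly a thousand per plasmid, so I doubt that the total dose is the problem, even with incomplete transport from the yolk. Washing should remove most external plasmid, and proteinase K followed by heating should prevent cutting during PCR.

What troubles me is which molecules end up in the trace. An indel requires the plasmid to meet Cas9, be cut, and then be rejoined imperfectly. Cas9 carries nuclear localization signals, while much of the injected DNA may remain in cytoplasmic aggregates, with uncertain access to both enzyme and repair. Early embryos can join DNA ends, but I cannot assume that they process a million episomal targets as they would a chromosome. Molecules left broken or degraded give no spanning product, whereas every untouched copy can amplify.

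Suppose a good guide cuts 90% of the plasmids, but only one in a hundred of those is recovered with an indel and the rest are lost. The trace would contain 0.9 edited molecules for every ten untouched ones, or about 8% indels. I would discard an excellent guide on perfectly clean data. Those figures are only illustrative, but nothing in this design measures the real ones, and replicate pools would share the bias.

The tyrosinase control cannot resolve this. It demonstrates cutting and repair of a nuclear gene, which resembles the eventual integrated transgene much more than it resembles this plasmid. A high plasmid score would be encouraging, but a low one has several explanations besides a poor guide.

I do not know how large the underestimate will be, but I am confident that the 10% cutoff is unvalidated. I would keep all eight guides and decide which to replace after measuring indels at the integrated transgene in embryos from the imported line.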